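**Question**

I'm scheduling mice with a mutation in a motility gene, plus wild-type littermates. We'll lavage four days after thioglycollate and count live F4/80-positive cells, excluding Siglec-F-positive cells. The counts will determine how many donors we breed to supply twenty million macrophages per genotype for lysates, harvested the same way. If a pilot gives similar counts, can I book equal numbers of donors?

**Best answer**

Most people would worry about eosinophils inflating the yield, but your Siglec-F gate removes them.

The subtler issue is that you're taking one reading from a population with both an entrance and an exit. Such a reading misleads when it's used to judge either flow. A normal day-4 count can mask a migration defect, plausibly because slow cells arrive and depart less readily, which is why migration claims need a four-hour LPS exit test and a transwell.

That could well be happening in your mutant. But your counts only have to predict the harvest, and a cavity holding ten million macrophages supplies the same number whether they turn over quickly or slowly. Go ahead with the ordinary pilot. Divide twenty million by each genotype's mean yield, round up, allow your usual margin for poor lavages, and book equal numbers if those figures agree.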